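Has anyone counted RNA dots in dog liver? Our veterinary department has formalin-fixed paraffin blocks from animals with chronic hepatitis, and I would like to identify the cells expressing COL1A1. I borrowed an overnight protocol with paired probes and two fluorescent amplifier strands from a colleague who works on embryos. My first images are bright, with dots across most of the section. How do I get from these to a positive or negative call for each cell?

Most people would raise the dot cutoff until the picture looked sensible, and then shorten amplification if it still looked busy. The first can discard weakly expressing cells, and the second dims real signal in a very autofluorescent organ.

Look at hairpin concentration first. Your amplifiers are hybridization chain reaction hairpins, normally used at 60 nM each. Overnight, that much can yield dots unrelated to your RNA, probably because spare hairpins adhere to tissue or polymerize unprompted. **Try 6 nM each for the same length of time.**

1. Work out the stock needed from V = final concentration × final volume ÷ stock concentration. With 3 µM stocks, 750 µL calls for 1.5 µL of each hairpin plus 747 µL of amplification buffer.
2. Hold the hairpins in separate tubes at 95 °C for 90 seconds, then rest them on the bench, shielded from light, for half an hour. Soak your hybridized, washed sections in buffer meanwhile.
3. Make the mix, add 100 µL per slide, and coverslip. Leave it dark at room temperature for 12 to 16 hours.
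4. Give four washes in 5× SSC containing 0.1% Tween 20, lasting 5, 15, 15 and 5 minutes. Follow with nuclear stain, autofluorescence quencher and mountant.
5. Reject cells that light up in a channel with no dye. Enlarge the nuclear masks, count the dots within them, and draw your cutoff at the distribution's upper tail. Positives should look like stromal cells rather than hepatocytes.

The support for 6 nM is one group's experience with human tissue and cultured cells, so verify it in dog. Put consecutive sections through 6, 20 and 60 nM, with and without probes, and choose the lowest that preserves positives in fibrous septa. Include a hairpin-free section to recognize natural fluorescence.

COL1A1 can be abundant enough for dots to merge. Use integrated intensity there, and avoid equating dots with molecules.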